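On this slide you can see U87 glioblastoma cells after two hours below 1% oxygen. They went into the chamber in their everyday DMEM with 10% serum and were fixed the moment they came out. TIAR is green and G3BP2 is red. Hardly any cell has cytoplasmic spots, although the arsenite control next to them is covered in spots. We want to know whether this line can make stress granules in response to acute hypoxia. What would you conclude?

Pictures like these arise from cells responding to both the gas and the liquid around them. Many DMEM formulations include 1 mM sodium pyruvate, which can suppress hypoxic granules, so a capable cell may look unresponsive. Arsenite is a different stress and cannot rule that out.

Read the bottle, then. If it lists pyruvate, rinse the cells an hour before hypoxia and give them pyruvate-free, high-glucose DMEM with glutamine, keeping the serum. Handle normoxic controls alike. Halve the volume just before gassing, flush for ten minutes to get below 1% oxygen, and allow two hours altogether, with another flush midway. Fix instantly, since granules fade within half an hour. Count double-labeled cytoplasmic foci in at least 100 cells across roughly ten fields, in triplicate. In a responsive line, most cells may now have them.

This effect has not been widely tested, so compare the old medium, the new medium, and the new medium plus 1 mM pyruvate at both oxygen levels. If restoring pyruvate abolishes the response, you have explained this slide.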